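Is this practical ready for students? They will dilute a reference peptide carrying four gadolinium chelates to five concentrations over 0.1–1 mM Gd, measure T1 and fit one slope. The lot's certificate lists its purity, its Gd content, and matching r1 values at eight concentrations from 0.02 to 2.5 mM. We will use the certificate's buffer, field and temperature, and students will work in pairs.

Yes, although a peptide conjugate and a short straight line would ordinarily make me pause. A line imposes constant relaxivity, and if that is wrong, the slope quietly takes up the difference. Even a short hydrophilic peptide with one chelate can double its r1 between about 0.02 and 2 mM, probably by self-associating, so its slope can overstate the dilute value.

For that to happen, r1 must vary over the concentrations involved. Your certificate shows it constant across two decades, for this lot under your conditions, and the students' range lies inside that span. This is exactly when a single relaxivity is justified.

Keep the five dilutions and the usual buffer blank. Have each pair fit 1/T1 against mM Gd and report the slope as r1 per Gd.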